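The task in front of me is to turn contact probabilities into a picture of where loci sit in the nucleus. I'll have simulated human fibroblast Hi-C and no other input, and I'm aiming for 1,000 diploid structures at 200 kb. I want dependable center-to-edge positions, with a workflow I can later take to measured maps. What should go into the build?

Interchromosomal contacts present in only a few structures are, taken together, necessary for recovering radial positions from this kind of simulated map. If I dismiss them as noise, even with a probability floor of 0.008, I'll misplace loci.

I can't assume the same benefit with measured maps, so there I'll check matched 0.008 and 0.002 builds against imaging or DamID excluded from fitting.

For now, I'll give contacts between chromosomes their own floor, lower it through successive converged stages, and read positions only on reaching about 0.002.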